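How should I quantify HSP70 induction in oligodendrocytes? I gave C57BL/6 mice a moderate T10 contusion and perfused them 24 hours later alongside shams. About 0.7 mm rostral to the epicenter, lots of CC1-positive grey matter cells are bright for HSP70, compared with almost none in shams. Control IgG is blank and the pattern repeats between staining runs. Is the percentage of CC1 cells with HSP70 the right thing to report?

Reporting that percentage now could credit oligodendrocytes with a neuronal response. At this time and location, grey matter neurons can become CC1-positive. CC1 still performs properly in sham grey matter and injured white matter, so nothing looks wrong there. Your IgG control and repeat runs do not establish which cells are labelled.

What you would be reporting is f × N + (1 − f) × O. Here f is the proportion of CC1 cells that are neurons, while N and O are the HSP70-positive rates of those neurons and of actual oligodendrocytes. Adding stressed neurons inflates the cell count and can lift the percentage with O unchanged.

Here is how to separate the possibilities.

1. Score grey and white matter independently, keeping distance from the epicenter matched.
2. Add NeuN to the CC1 and HSP70 stain. Estimate f from overlap within individual cells, comparing contused mice with shams.
3. Look at cell shape. Suspect a neuron whenever the soma is large and the nucleus is large and pale. NeuN can fade after trauma, so simply discarding NeuN-positive cells is insufficient.
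4. Accept a grey matter oligodendrocyte only when CC1 accompanies a nuclear lineage marker such as SOX10. This step matters most. Work out separate HSP70 percentages for confirmed oligodendrocytes and neurons in every animal.
5. Test whether the injury effect remains under that definition. An increase in white matter would support oligodendrocyte expression there, but would leave your grey matter cells unidentified.

This is a sensible precaution based on sparse evidence, and the protocol has not been validated. There is no established value of f to borrow, and some of your cells may well be responding oligodendrocytes. Pending the extra stains, write "HSP70 was present in grey matter cells of unresolved identity, which may be neurons", and make CC1-based oligodendrocyte claims only for white matter.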